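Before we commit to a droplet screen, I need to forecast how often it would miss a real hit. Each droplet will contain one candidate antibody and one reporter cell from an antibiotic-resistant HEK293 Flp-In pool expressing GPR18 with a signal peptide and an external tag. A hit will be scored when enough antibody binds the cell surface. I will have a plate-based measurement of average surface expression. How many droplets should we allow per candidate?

Stain the tag on chilled live reporter cells and measure them individually by flow cytometry, using untransfected parental cells to set the detection threshold. HEK293 Flp-In GPR18 pools vary widely and contain cells without detectable receptor, even with a signal peptide. An average conceals droplets in which a good antibody cannot score.

If everything is near background, improve detection. If there is one tight positive peak, use the average. Otherwise, try forecasting from the distribution: subtract background, clip at zero, scale the mean to 1, and resample into your binding model. If a fraction q of cells would reveal a true binder, n independent droplets all miss it with probability (1 − q)^n.

"Why would the cells differ when the gene goes into one site? Do we have to sort that out first?"

The reason is unknown, and the forecast doesn't depend on it. A cell short of receptor fails to report whatever made it so. Stain the batch you will screen, and choose the smallest n that meets your acceptable miss rate.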